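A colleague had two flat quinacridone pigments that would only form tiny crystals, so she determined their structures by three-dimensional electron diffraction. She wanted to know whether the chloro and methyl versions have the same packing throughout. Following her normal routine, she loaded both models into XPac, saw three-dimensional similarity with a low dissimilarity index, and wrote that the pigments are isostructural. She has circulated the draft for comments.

Hold back the word "isostructural" until you have confirmed that the XPac construct contains every molecule and that a large Mercury cluster overlays completely. Both programs work on coordinates, so their blind spots apply to electron diffraction just as they do to X-ray work.

Begin by viewing the construct within the full packing. A set of alternate molecules can repeat in three dimensions while the other half of the crystal differs. Your low index cannot rule that out, because only matched molecules contribute to it.

Follow this with Crystal Packing Similarity in Mercury, permitting molecular differences and starting with 20% distance and 20° angle tolerances. Use at least 20 molecules, and preferably 30 for pigments this flat. The preset 15 could sample a single double layer and say nothing about its stacking, so check that your cluster reaches further.

If both checks succeed, keep the claim and add the matched count, root-mean-square deviation, atoms and tolerances. As it stands, the draft supports only "a shared 3-D construct".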